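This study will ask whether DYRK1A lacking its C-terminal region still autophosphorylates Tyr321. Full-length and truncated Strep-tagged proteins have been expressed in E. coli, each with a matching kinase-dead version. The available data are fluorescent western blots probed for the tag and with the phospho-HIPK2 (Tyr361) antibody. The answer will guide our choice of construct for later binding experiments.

Bands confined to active constructs will be reported as tyrosine autophosphorylation, with no residue assigned. Kinase-dead controls lose every autophosphorylation site, and this antibody recognizes bacterially produced Y321F despite its prior use for Tyr321. We will therefore express Y321F versions of both constructs under matched conditions and compare candidate antibodies using background-corrected, tag-normalized signals. An antibody will count as site-specific only if Y321F abolishes its signal while retaining general phosphotyrosine staining. Residual signal will not be subtracted to estimate occupancy. If no antibody qualifies, assignment will require tandem mass spectrometry.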